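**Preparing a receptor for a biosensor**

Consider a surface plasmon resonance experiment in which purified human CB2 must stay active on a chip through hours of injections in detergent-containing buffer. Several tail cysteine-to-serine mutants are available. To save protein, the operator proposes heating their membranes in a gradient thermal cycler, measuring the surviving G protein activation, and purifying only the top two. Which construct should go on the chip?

Purify every candidate, with wild type, into the detergent of the running buffer, because a membrane shortlist can exclude the better construct. CB2 with serine in place of its palmitoylated cysteine appears normal in membranes but is much less stable in Façade-TEG with cholesteryl hemisuccinate. The nearby mutant C320S appears impaired in membranes, yet comes close to wild type after purification.

Keep cell batch, ligand, heating and assay the same for all constructs. Heat the purified samples, transfer aliquots to ice at intervals, and divide each aliquot's G protein activation by the unheated value. In the Façade-TEG mixture, 42 °C with 10 μM CP-55,940 distinguishes the variants.

Is this sure to work for a biosensor? The reversal is dependable for that pair of mutants in that mixture, but its frequency in other systems is not established. With another detergent, those heating conditions are only a starting point, so check that they separate the constructs beyond replicate scatter. Immobilize the mutant that retains the largest fraction of its activity in the running detergent.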